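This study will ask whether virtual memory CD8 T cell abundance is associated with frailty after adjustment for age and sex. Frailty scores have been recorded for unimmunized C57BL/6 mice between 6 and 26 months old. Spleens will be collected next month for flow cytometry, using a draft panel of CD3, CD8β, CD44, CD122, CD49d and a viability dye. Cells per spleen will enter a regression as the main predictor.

Conventionally, all CD44hi CD122hi CD49dlo CD8 cells would form the predictor, but that total includes many Ly49+ regulatory cells. Unlike virtual memory cells, these wane after middle age and appear independent of T-bet, making the error vary with age and genotype.

We will therefore add antibody 14B11 and subdivide the gate in every mouse. Ly49− counts will be the predictor, with Ly49+ counts modeled separately. Because support varies between laboratories, we will first verify Helios enrichment among Ly49+ cells and plot their share against age.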